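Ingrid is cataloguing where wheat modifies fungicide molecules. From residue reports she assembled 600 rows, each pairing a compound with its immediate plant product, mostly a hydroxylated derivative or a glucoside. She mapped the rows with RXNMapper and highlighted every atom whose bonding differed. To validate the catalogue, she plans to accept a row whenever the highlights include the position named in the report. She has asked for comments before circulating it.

That acceptance test would pass a row with one correct highlight and three false ones, and this workflow invites such errors. The rows contain no oxygen or sugar donor. Probably for that reason, RXNMapper can place an existing atom in the added group, making an untouched position appear to react. Partly correct labels can be around three times as common as with maximum common substructure (MCS) alignment.

Ingrid should standardise charges and tautomers and realign by MCS. Where the product contains the whole substrate, she should highlight the atom gaining a neighbour: the carbon for a carbon hydroxylation, or the accepting oxygen for an O-glucoside. Cleavages need their own rules, and complex changes deserve manual review. Symmetry-equivalent positions should be included.

She should then score a random sample as exact, partial, neighbour-only or wrong, inspecting partial matches for original atoms mapped into new groups. LocalMapper is worth including, as it performs comparably to MCS. Evidence for this ranking comes from a single database, so her sample must establish whether it carries over to wheat.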